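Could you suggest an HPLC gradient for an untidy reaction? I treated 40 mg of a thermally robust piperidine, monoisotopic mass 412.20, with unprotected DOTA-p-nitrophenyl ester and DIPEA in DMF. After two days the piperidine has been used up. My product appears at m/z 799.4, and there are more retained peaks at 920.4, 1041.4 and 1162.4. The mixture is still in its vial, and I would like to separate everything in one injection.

Hold off on the injection, because separating those peaks would discard recoverable product. Their spacing of 121 fits your conjugate with one, two and three p-nitrophenyl groups attached to the DOTA, and these groups are heat-labile. Leave the DIPEA and solvent in place, and stir the vial at 70 °C for roughly 3 hours. Then analyze a cooled drop. The three heavier species should be gone and 799.4 should be stronger. If some remain, heat further with hourly checks, stopping if decomposition begins. Afterwards, purify on C18 with water/acetonitrile containing 0.1% TFA.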